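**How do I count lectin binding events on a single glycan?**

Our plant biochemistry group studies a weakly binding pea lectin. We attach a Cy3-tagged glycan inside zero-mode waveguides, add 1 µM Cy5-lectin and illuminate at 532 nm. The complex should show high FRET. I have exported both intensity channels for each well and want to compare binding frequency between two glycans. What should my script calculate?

Have it calculate acceptor × (donor − D0)², using corrected intensities, with D0 the median of that glycan's upper, unbound donor plateau. Mask donor blinks and bleaching first. Pick a separate threshold for each trace, in the gap above its near-zero baseline, and count excursions over it.

A FRET efficiency cutoff gives false events because lectin adsorbed in the waveguide brightens the acceptor channel even at 532 nm. Adsorption leaves the donor alone, so the squared term suppresses it. Evidence for this score comes from one protein–RNA system, so check a nonbinding glycan with 1 µM labeled lectin.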